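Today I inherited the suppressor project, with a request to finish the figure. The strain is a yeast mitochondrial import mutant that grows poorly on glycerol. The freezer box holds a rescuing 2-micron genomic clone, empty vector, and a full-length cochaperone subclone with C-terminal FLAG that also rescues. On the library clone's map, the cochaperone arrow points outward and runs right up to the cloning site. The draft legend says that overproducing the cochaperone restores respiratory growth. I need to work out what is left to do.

I cannot tell from that arrow whether the native stop codon made it into the clone. I will sequence both junctions and, if the frame stays open, translate onward and note exactly which residues disappear and which are added.

At first the FLAG result reassured me, but FLAG is itself a foreign tail. If disturbing the C terminus creates the suppressor, these two plasmids would agree for the wrong reason. Another blot would not settle it.

What the box lacks is the plain gene. I will amplify it from wild-type genomic DNA, promoter through 3′ UTR, and clone it untagged into our vector. All four plasmids must be compared on the same glycerol plates.

If the plain gene holds its own, the legend stays. If it fails, I will remake the library allele and an unrelated-tail version with matching flanks. Should both work, I will attribute rescue to an altered end. Should only the library allele work, I will test its deletion and extension separately. Meanwhile, I am changing the legend to name the FLAG construct.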